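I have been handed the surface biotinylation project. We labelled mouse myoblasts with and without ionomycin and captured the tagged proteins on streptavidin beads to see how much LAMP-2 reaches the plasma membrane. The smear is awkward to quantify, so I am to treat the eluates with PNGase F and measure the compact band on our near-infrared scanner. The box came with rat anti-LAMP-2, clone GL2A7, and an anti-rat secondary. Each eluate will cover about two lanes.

The clone on that tube is what stops me. GL2A7 can lose recognition of LAMP-2 once PNGase F has acted, so I should expect an empty lane where they want a band at 40-50 kDa. I could spend every eluate and have nothing to measure, however sensitive the scanner is.

I need an antibody validated on the deglycosylated protein. One against the cytoplasmic tail is a sensible candidate because the tail carries no glycans, although I must check which isoforms it sees.

Labs differ in their experience with GL2A7, so I will rehearse on spare input lysate. I will denature and incubate two aliquots identically, giving enzyme to only one, and blot both with each antibody. I will also probe LAMP-1 with C54H11 to check digestion and transfer. If GL2A7 sees only the mock, while LAMP-1 shifts and the tail antibody finds the smaller LAMP-2, the protein survived and recognition failed.

Only then will I digest the eluates. If no replacement works, I will quantify the undigested smear with GL2A7.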